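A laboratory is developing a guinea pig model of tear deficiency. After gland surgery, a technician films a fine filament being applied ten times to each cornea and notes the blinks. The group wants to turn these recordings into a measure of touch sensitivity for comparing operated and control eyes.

Each application offers two occasions to blink, during pressure and just after release. Among N valid applications, let P have a closure beginning during contact and R have one only on release. Counting any blink gives C = 100(P + R)/N. Hence C rises whenever R gains more than P loses, and a weakened pressure response can resemble hypersensitivity. Sensitivity should therefore be 100P/N, with 100R/N and C reported beside it. Evidence for such reversals is limited and comes from rats, so measure R in these guinea pigs. If it is near zero, the distinction matters little.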